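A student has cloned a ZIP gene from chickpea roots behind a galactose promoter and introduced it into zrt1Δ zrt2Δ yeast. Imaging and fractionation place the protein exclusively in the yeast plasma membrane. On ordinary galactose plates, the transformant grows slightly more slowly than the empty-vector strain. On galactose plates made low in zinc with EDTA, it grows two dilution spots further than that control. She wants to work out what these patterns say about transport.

Ordinary complementation equates transport with better growth, which can fail for ER/Golgi ZIPs. These apparently can overload the cytosol even in uptake mutants, making rescue by the permeant chelator TPEN the informative test.

This protein, however, lies only at the cell surface, so the standard derivation holds:

1. Deleting both importers makes influx limit growth when external zinc is scarce.
2. A surface ZIP draws on the medium, so total influx equals residual uptake plus its contribution.
3. A positive contribution therefore predicts better low-zinc growth than the vector gives.

Her plates match that prediction. She should report complementation supporting zinc uptake.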